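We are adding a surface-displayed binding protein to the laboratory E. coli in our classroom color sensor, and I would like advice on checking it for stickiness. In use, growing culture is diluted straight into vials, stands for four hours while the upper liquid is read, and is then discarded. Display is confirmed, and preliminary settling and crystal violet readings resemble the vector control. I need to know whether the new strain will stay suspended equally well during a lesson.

An ordinary settling comparison will answer this. Unchanged settling becomes misleading when someone takes it to mean that a protein has no effect on cohesion at all, since some attachments appear only after cells are packed. That broader claim would call for spinning down the cells and timing dispersal of the undisturbed pellet on a roller. Your cells go directly from culture into dilute suspension, and their behavior there is the whole question.

Decide first how much extra settling the sensor can tolerate. Fill your actual vials with each strain at the working density and volume, and leave them still at classroom temperature. Read OD600 at a fixed depth near the top, initially and then hourly for four hours. Divide each reading by its starting value, and repeat with at least three independently grown cultures.

If the confidence interval for the strain difference falls within your tolerance, use the new strain. Record that it stayed suspended as well as the control under the conditions of the lesson.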